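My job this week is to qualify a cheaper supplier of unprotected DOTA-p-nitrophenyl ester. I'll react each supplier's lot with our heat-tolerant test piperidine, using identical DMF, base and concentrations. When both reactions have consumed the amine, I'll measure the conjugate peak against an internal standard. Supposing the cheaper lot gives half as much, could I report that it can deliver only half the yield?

I'd be comparing two totals by measuring one component of each. That works only if the component is the same fraction of both. If recoverable product is divided differently among several forms, equal totals look unequal.

With this ester, part of the conjugate can hold one to three additional p-nitrophenyl groups. Nobody has established why, and the proportion may vary by lot, which is exactly my variable. I could reject a supplier over material that warming would recover.

I'll therefore inspect both LC-MS runs for product plus 121.02, 242.04 and 363.06. If either shows these adducts, both mixtures get 3 hours at 70 °C, unconcentrated and unacidified, to convert them into the plain conjugate. Only after confirming that they have gone will I compare product peaks and report any remaining shortfall.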